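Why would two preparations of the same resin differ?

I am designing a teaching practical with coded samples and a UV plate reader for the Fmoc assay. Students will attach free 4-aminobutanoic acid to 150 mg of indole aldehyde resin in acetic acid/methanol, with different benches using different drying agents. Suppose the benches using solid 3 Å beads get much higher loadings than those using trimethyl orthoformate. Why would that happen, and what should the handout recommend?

Best answer: You should expect that result. Molecular sieves give about threefold higher loading than orthoformate in this reaction, whether you read the assay in plates or cuvettes. The cause is unknown. Orthoformate might use up some amine or aldehyde, or the sieves might act as a base and liberate more amine, but neither idea has been tested. A gap between benches would not decide between them.

The handout should specify 5 g of 3 Å sieves and 5 mL of anhydrous methanol per resin portion, followed by 2.43 mmol of amino acid predissolved in 7.5 mL of glacial acetic acid. After 18 hours of horizontal shaking at 37 °C, students decant the resin and recover stragglers with the same supernatant. Reduction takes 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol and 18 hours of stirring at room temperature. Supervise this in a hood with vented tubes and cyanide waste bottles, because it produces hydrogen and can release HCN. Have students wash out the dust with methanol before Fmoc protection.

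Although orthoformate looks like the sensible choice in acid, tell them to use sieves.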